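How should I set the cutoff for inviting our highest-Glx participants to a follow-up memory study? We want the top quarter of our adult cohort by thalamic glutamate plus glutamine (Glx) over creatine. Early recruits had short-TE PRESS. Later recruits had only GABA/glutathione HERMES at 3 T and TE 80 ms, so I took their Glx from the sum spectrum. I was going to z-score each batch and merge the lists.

HERMES Glx does not reliably rank adults as short-TE PRESS does, and z-scoring preserves ranks, so your batches would be selected differently. Despite using every transient unsubtracted, the sum usually has a higher coefficient of variation than the GABA difference spectrum and can track linewidth. Switching to the difference spectrum won't secure the ranking either.

Acquire PRESS for the later recruits and select on that. Reports differ across labs, so you could first scan a subset both ways, accepting HERMES only if its consistency intraclass correlation with PRESS exceeds about 0.75.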